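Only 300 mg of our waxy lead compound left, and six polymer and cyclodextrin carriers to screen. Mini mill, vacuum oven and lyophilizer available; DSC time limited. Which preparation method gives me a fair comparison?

I'd freeze-dry all six from tert-butanol/water in small vials. Every carrier gets the same history and almost nothing is lost, whereas a waxy compound smears over a mill jar and may degrade at ball impacts, even with cooling.

Dissolve the compound in warm tert-butanol and the carriers in water, then combine to give 5 mg compound and 45 mg carrier in about 2 mL per vial. Duplicates use 60 mg, and drug-only and physical mixture controls take about 40 mg more, leaving 200 mg for follow-up. At this 10% loading, check that each cyclodextrin is at least equimolar with the drug.

Test the solvent ratio on carrier blanks first, starting at 1:1, because everything must be clear before freezing. Native β-cyclodextrin and enteric polymers are the likeliest to struggle. Freeze hard, dry for about 48 hours, and confirm that your lyophilizer can handle the solvent.

If there's no common mixture, cast films from methanol or ethanol and dry them in the vacuum oven well below the compound's melting point. This suits most polymers and hydroxypropyl-β-cyclodextrin. Prepare one carrier both ways to reveal any method effect.

Assay a little of each by HPLC and dose by measured content, so lost drug isn't mistaken for poor dissolution. Rank them by dissolved drug over two hours in non-sink buffer or FaSSIF, then repeat after a week at 40 °C and 75% humidity, or cooler if the compound softens. Polarized light microscopy will catch crystallization, so you can save the DSC for the best two.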